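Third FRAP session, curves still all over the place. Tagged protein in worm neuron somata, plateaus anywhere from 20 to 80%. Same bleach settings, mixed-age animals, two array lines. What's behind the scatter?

My best bet is variable array expression, since excess protein can saturate binding sites or aggregate, shifting the mobile fraction. Plot your existing plateaus against prebleach brightness, marked by line, before collecting more.

- If plateaus track brightness or line, use dim cells from one line, or ideally a knock-in.
- Check whether the bleach spots include puncta, and analyze those separately. mNeonGreen alone can form poorly recovering foci in worm somata, even weakly at single copy, and mCherry also aggregates. If you see puncta with either, image a matched tag-only control and rebuild with monomeric EYFP (A206K).
- Age can also change mobility, so pick L4s and image the next day.
- Bleaching much of a small soma depletes the pool available for recovery. Use a smaller spot, subtract background, and normalize to whole-soma and prebleach intensity.
- Drift produces jumps or sagging curves. Immobilize with polystyrene beads on 10% agarose and register the frames.

Next session, try ten to fifteen staged animals, always the same neuron, recording until recovery flattens.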